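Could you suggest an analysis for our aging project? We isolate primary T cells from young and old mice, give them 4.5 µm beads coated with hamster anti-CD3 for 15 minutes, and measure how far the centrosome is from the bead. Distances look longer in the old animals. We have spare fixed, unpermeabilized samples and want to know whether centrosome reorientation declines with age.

First find out which beads are outside the cells. Jurkat and primary human T cells can engulf stimulatory beads, and an internal bead may sit beside the centrosome without any surface synapse. Your young cells might simply take up more. I cannot give you a rate for mouse cells, so measure it.

1. Add fluorescent anti-hamster IgG to the spare samples before permeabilizing. Exposed beads will label, while enclosed beads will not.
2. Permeabilize, stain the centrosome and cortical actin, and collect z-stacks.
3. Report the fraction of beads engulfed or deeply wrapped at each age.
4. If uptake is rare, score confirmed surface contacts only. The human cell cutoff, less than 4 µm from the bead's center, is a starting point, but check it against chance in your smaller cells.
5. If uptake is common in either group, move both to flat stimulatory glass and count centrosomes that are centered and at the surface in side views. Discarding many cells would leave you comparing two potentially unrepresentative subsets.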